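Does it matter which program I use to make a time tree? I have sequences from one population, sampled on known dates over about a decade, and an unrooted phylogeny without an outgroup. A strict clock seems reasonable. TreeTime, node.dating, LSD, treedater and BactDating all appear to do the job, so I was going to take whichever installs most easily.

It matters because your root is unknown. Choose BactDating, treedater or LSD and leave root search on, so that rooting and dating are solved together. In BactDating, supply branch lengths in substitutions to `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

TreeTime, and rtt ahead of node.dating, rely on root-to-tip regression. It neglects common ancestry and fairly often puts the root in the wrong place, leaving branch times at odds with their mutations even when your clock assumption holds. Keep the regression for exploring temporal signal. With a known root, any of the five would be reasonable.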